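A hasty reader sees a higher percentage of hormone released by cultured gut glands and infers stronger secretion. In magnesium-free buffer, though, the glands can detach, probably because their adhesion needs magnesium. Less hormone remains on the dish, which inflates the percentage.

Histologists can be fooled too. Slices of crosslinked aerogel implants slip off common slides during staining, possibly through poor contact, and the gap suggests that the body absorbed them. Both specimens lose something while being examined.

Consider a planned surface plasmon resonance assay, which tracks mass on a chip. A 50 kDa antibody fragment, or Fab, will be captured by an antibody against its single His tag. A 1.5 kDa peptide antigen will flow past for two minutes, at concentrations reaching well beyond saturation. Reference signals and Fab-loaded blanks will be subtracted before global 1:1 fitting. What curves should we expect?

Again something delicately attached meets a new solution, and whatever comes loose will enter the result. The Fab corresponds to the glands or implant slice, and losing 1% erases a third of this peptide's maximum signal. High-concentration curves may therefore peak, droop and end below zero, probably exaggerating the fitted dissociation rate.

Neither analogy would reveal the trigger, which appears to be antigen binding itself. Even Fab-loaded blanks cannot cancel that loss. If the droop appears and reference binding is excluded, abandon the global fit. Fit each rise only as far as its plateau, then fit the decay on its own, letting its final level float, even below zero.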